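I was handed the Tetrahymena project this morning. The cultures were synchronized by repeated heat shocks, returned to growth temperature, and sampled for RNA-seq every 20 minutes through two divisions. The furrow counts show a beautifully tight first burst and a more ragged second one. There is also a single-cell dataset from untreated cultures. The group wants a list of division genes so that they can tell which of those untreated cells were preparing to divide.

I am tempted by that first burst, but those cells have just been stressed, and the ones I must score have not. In cold-shocked Dictyostelium, the first division poorly reflects the ordinary M/S program, and growth transcripts are already peaking as it ends. A list centered there can come out backward. The better contrast in that organism is the run-up to the second division, at 5–7 hours, against growth at 3 hours.

I cannot borrow those hours. The evidence is thin even for amoebae, and blaming the shock is an inference, so I need to find my own windows.

I will bin genes by peak time, cluster the untreated cells separately, and take markers for any division and growth clusters. Hypergeometric tests against each bin, with genes measured in both datasets as background, will show where each program falls. My provisional choice is the lead-in to burst two against the preceding growth interval. I will keep genes that peak in the settled window and significantly exceed the reference, check that ribosomal genes do not dominate, and validate in untreated cells staged by microscopy.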